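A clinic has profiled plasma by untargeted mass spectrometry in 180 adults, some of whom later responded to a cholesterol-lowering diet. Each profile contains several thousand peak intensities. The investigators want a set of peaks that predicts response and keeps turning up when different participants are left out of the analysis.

Each metabolite generates several correlated peaks, which trees use interchangeably, so rankings fluctuate. A peak selected with probability q survives ten splits with probability q¹⁰, if we pretend they are independent. Modest instability therefore empties intersections while substitute peaks preserve accuracy.

Hence, average Gini importance over 20 forests per split, cut at the sorted curve's knee, and intersect. SHAP tends to leave fewer survivors, though reports conflict, so try both on matching splits. When a few peaks separate the groups easily, repeated pruning also sheds informative ones unnoticed, so examine earlier rounds.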